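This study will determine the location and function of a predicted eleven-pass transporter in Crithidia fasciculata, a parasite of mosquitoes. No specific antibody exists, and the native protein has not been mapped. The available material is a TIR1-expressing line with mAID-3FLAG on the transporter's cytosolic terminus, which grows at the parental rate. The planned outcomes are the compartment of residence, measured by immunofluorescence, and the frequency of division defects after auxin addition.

Residence will be assigned from an additional, otherwise identical knock-in carrying 3FLAG alone, because normal growth does not exclude extensive misdelivery of a degron fusion. Before depletion begins, both lines will be co-stained for ER, Golgi and candidate destinations. Per cell, background-corrected intensity within each marker mask will be divided by total intensity.

Differences exceeding clonal variation will be resolved provisionally in favor of 3FLAG and checked by fractionation proteomics of untagged cells. As prior evidence is limited, misdelivery will not be presumed. The degron line will then provide the division outcome.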